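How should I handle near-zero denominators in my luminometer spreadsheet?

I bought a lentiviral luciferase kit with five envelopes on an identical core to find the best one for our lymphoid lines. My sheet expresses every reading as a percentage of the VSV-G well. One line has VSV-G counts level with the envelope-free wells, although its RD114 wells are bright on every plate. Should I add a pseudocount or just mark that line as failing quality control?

Keep the line and remove the division. Those bright RD114 wells show that the cells can process the shared core and express luciferase. Provided your VSV-G stock works elsewhere, its failure points to a block in its own entry route. A pseudocount would merely give you an arbitrary, inflated percentage.

Accept any line in which at least one envelope repeatedly beats background. Within the linear range, subtract background and compare each stock with itself on one fixed susceptible line. Report VSV-G here as an upper bound. The entry block remains an inference unless you measure entry directly.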